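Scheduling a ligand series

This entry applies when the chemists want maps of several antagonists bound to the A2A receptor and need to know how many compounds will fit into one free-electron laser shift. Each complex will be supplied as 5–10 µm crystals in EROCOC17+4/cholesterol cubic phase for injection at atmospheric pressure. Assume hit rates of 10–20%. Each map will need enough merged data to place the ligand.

Base the schedule on an injector held at 4 °C. Running at the usual 20 °C gives up nearly half the indexed patterns available in a slot, and lengthens the time needed for each map.

1. Grow the crystals at 20 °C in 9:1 (w/w) EROCOC17+4/cholesterol, which resists crystallizing when chilled. This ratio is workable, but has not been shown to inject better than others. You may need more PEG than with monoolein.

2. Size the slots by merged data. Cooling nearly doubles indexed patterns but adds only about a third to the reflection measurements, at the same resolution. For a given measurement target, cold time ≈ 0.75 × warm time. Halving the slots would leave every ligand short of data.

3. Insulate the injector and let it settle at 4 °C. Use a 75 µm nozzle, 0.24 µL/min, 30 Hz pulses and room-temperature helium sheath gas, as the gain is known under these conditions. Allow about 25 µL of sample, enough for roughly 100 minutes.

4. Accept uneven flow with the beam on. The cold stream tends to form lumps, but it also breaks off less often.

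5. Monitor the background. A diffuse band near 4.6 Å shows that the chains are fluid, although it cannot confirm a cubic phase. If sharp lipid rings develop, return to 20 °C and restore the longer slots.

6. Examine hits that fail to index. Their share rises in the cold, probably from multiple crystals per shot, though that is unconfirmed. Where overlaps dominate, try multi-lattice indexing first, because dilution sacrifices hits. Dilute if hit rates are well above 63% and the overlaps cannot be indexed.

7. Merge as you collect, so that samples are changed on the evidence of merging statistics. After setting aside changeover time, schedule about four compounds at 4 °C for every three you would have scheduled warm.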